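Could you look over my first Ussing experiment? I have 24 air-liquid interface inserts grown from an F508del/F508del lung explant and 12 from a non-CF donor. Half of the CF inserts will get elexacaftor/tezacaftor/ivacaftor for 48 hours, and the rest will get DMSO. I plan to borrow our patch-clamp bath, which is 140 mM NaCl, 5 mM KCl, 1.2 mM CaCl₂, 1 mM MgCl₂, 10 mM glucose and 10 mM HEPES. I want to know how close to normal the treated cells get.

Add phosphate before you use that bath. Corrected F508del cells pass less current without it, whereas non-CF cells are unaffected, so you would probably underestimate how close they get. Phosphate in the growth medium will not protect you.

1. For both sides, use 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, and drop KCl to 0.1 mM. Store calcium and phosphate stocks separately. After mixing, set pH 7.4 at 37°C and make sure the solution is clear.
2. Leave apical sodium in, or you will lose the benefit. Block sodium channels with amiloride, and make any chloride gradient with sodium gluconate.
3. Give every group forskolin followed by CFTRinh-172. Take the inhibited current as I, since treated cells already secrete before forskolin.
4. Report 100 × I(treated)/I(non-CF), together with the DMSO value.

The evidence for this effect is limited, so run a few matched inserts without phosphate at equal potassium, chloride and pH. Expect a with/without ratio above one for treated cells and near one for non-CF cells.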